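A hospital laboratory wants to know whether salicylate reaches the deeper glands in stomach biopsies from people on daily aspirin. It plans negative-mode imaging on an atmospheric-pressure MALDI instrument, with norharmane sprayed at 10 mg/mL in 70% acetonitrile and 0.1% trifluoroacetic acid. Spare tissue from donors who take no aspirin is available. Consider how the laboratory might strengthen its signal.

**Which change deserves the first test?**
The laboratory should try including 5 mM peracetic acid in the spray. Salicylate spotted on mouse liver or kidney gives around 1.5 to 3 times as much signal with it, and those organs also give more signal after aspirin dosing. That justifies a test on human stomach with this ion source, where the response has yet to be shown.

**Would disappointing results at 1 and 10 mM rule the additive out?**
They would not. In the mouse organs, 1 mM makes little difference and 10 mM wipes out the improvement. The helpful concentrations lie between them, so tenfold jumps never sample them.

**What comparison should decide the matter?**
Dry equal volumes of 1 mM salicylate on consecutive sections of the spare tissue. Apply fresh matrix with 0 or 5 mM additive, preferably in three independent coatings each, and compare raw counts at m/z 137.02. An unclear result calls for checking the stock and then testing 2, 3.5 and 7 mM. Use a dose on patient biopsies if its advantage exceeds coating-to-coating variation, and otherwise retain the original recipe.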